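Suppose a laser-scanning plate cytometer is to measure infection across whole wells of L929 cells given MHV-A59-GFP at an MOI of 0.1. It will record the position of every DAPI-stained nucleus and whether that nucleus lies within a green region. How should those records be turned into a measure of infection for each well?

Infected nuclei number G + D, where G lie in green regions and D don't. GFP scoring gives G/N for N total nuclei, falling short by D/N. Some syncytia here show no GFP, probably because dying cells lose it, so D cannot be assumed zero, though its size is unmeasured. Fusion gathers nuclei together, which supplies a second signal. Therefore scan near the GFP peak, at 20–24 hours, and also count tight DAPI clusters over 40 μm across. Keep that count if dark clusters are common in infected wells and scarce in equally dense uninfected ones.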